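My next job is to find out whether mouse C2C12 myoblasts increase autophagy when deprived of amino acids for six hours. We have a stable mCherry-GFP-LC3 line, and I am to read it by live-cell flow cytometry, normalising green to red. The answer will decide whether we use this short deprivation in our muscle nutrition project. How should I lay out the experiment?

Two signals that shrink by the same proportion keep the same ratio. In MCF-7 cells, six hours of starvation can take away nearly as much mCherry as GFP. Other labs' experience is mixed, and myoblasts may behave differently again, so I cannot assume either a steady or a falling red signal. If it does fall, normalising could make me discard a perfectly good treatment.

I will therefore compare fed and deprived myoblasts at six hours, with and without 0.1 μM bafilomycin A1, and look at each colour as well as the ratio.

Should red drop enough to mask the response, with bafilomycin preventing the drop, I will score the colours individually. Myoblasts expressing mCherry-GFP without LC3, handled identically, should give me a usable allowance for nonspecific changes. For each colour, I take deprived mean over fed mean in both lines, divide the LC3 value by the no-LC3 value, and subtract from one. Positive means signal lost.

If red stays level, I keep the ratio. Either way, the bafilomycin wells go on my first plate.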